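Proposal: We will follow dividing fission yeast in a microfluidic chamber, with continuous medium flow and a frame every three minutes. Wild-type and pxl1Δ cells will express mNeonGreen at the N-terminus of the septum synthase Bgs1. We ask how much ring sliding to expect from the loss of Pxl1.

Review: One fusion stands in for a native protein in the very process being measured. Attachments can alter their carrier's contacts, and shift a result. Tagging two bacterial shell proteins at their C-termini, for example, understates their association, probably in part through cleavage. Here the carrier builds the septum whose appearance ends sliding, so the mutant could look deceptively stable.

GFP at this position partly suppresses sliding and septation defects in pxl1Δ. Whether mNeonGreen does is unknown, but I would suspect an underestimate of Pxl1's role. Please compare both genotypes with and without the fusion, scoring septum position with Calcofluor White, and take the effect size from the untagged pair. For the movies, leave Bgs1 native and use a ring marker checked against the unmarked mutant.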